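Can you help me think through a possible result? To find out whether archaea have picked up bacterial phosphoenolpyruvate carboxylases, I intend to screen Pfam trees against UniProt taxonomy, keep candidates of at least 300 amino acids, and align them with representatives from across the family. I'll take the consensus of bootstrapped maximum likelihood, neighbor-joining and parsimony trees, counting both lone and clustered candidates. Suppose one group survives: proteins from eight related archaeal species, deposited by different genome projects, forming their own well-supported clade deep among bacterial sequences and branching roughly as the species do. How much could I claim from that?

A bacterial-looking gene in one archaeal assembly could be contamination or a taxonomic mislabel. That would hardly recur across eight related species from separate projects, and contaminants would not form their own clade that tracks the species tree. That pattern indicates inheritance within the archaeal group. Its well-supported position deep among bacterial sequences gives the direction, since descent from the universal ancestor would require many independent losses and would not predict such nesting.

You can claim strong phylogenetic evidence that a bacterial phosphoenolpyruvate carboxylase gene entered this archaeal lineage, most simply through one horizontal transfer to the common ancestor of the eight species, followed by largely vertical inheritance.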